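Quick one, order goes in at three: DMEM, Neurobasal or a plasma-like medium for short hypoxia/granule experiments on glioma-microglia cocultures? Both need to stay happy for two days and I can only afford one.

Order DMEM, high glucose with glutamine and without sodium pyruvate. It's the safest of the three for keeping both glioma cells and microglia happy for two days. Check the formulation, because many versions contain pyruvate, which can prevent hypoxic granules in glioma cells.

Use 10% heat-inactivated FBS, or whatever level your cells already get. Refresh the medium at a fixed time before every run, ideally with medium equilibrated overnight in the chamber as the exposure starts, and give the air controls a matching change. Pilot one to two hours with and without 1 mM pyruvate, since its effect in cocultures is uncertain. Include an arsenite control (0.5 mM, 30 to 60 minutes) to check the staining.

A plasma-like medium is better if metabolism is the actual question, but it contains some pyruvate and needs adaptation time and more frequent feeding. Neurobasal only wins if you have serum-free glioma stem cells already growing in it, since serum would differentiate them. It needs B27 and growth factors, plus CSF-1 or IL-34 for primary or iPSC microglia, so it's only affordable if those are already in your freezer. It also contains pyruvate, so you'd need to borrow pyruvate-free DMEM and switch into that, without serum, an hour before hypoxia.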